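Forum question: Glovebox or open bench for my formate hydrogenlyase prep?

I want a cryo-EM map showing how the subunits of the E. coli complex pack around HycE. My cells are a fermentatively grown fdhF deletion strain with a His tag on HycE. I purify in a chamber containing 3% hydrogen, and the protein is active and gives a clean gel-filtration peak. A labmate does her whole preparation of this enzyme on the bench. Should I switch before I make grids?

Best answer: Stay in the chamber. Working in air is worthwhile when you want to see how FdhF binds, because purification under hydrogen strips almost all of that subunit while leaving the hydrogenase active. Air keeps some of it attached, at the price of damage to the [NiFe] site. Your strain makes no FdhF, so you have none to lose. Air would only harm the region around HycE that you want to see, and it could detach some membrane arms. Purify anaerobically as usual, check the subunits on a gel, and make your grids.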